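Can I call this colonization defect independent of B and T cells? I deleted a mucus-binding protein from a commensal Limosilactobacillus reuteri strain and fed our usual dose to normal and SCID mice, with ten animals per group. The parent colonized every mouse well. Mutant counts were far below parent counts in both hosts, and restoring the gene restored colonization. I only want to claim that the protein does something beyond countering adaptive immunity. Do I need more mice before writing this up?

No, you can write it up with the animals you have.

Reusing a dose from normal mice causes trouble when the mutant matches its parent in the immunodeficient host. A generous inoculum may allow a weak colonizer to catch up there, and the apparent rescue gets credited to the missing lymphocytes. In that case, you would test at least a tenfold lower dose before interpreting anything.

Your mutant is still far behind in SCID mice, so your dose has plainly left the defect visible. Complementation also ties that defect to the gene.

Make the ordinary comparison. Subtract the mutant's mean log10 count from the parent's in SCID mice, and give the confidence interval, the dose and the complemented strain's counts. If the mutant was undetectable, present the gap as a lower bound.

You can then state that the protein contributes to colonization independently of adaptive immunity. Leave open whether it acts through attachment, resistance to innate defenses or something else, and whether it also helps against adaptive responses.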